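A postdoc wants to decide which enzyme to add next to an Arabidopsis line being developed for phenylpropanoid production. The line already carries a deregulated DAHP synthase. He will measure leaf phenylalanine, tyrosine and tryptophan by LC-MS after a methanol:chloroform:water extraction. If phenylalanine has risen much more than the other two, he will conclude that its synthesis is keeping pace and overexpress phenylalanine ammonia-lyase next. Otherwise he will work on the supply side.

The extraction alone could produce the pattern he is looking for. Such plants accumulate arogenate, and about half becomes phenylalanine when the preparation is unbuffered. Phenylalanine reads as much as sixfold too high, while tyrosine and tryptophan stay accurate. A backlog before the last step of phenylalanine synthesis would therefore look like a surplus of product.

He needs two changes, with everything kept cold. The phases should be separated with 1% 2-amino-2-methyl-1-propanol at pH 10, and the freeze-dried upper phase taken up in 80% methanol containing 1 mM NaOH. Only 1–5% then converts. His column must also separate arogenate from phenylalanine, because both deliver phenylalanine ions to the detector. A standard's retention time identifies the real peak.

Arogenate itself bears on his decision, so he should quantify it against its own standard. It is recovered only about half as well as norvaline even with buffer, so absolute amounts need correction with 10 µM enzymatically made ¹⁵N-arogenate in the extraction solvent.

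He should choose the next enzyme only once he has both pools measured separately.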